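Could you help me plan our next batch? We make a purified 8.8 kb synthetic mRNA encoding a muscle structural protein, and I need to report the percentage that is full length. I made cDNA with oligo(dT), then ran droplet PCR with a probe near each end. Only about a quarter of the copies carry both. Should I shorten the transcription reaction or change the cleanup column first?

First, remeasure with one-step RT-ddPCR, which reverse transcribes inside droplets. Oligo(dT) cDNA can stop early, making intact RNA look broken, whereas one-step can approach electrophoresis at this length.

Correct for chance sharing: linked copies per droplet equal ln[q₀/(q₅q₃)], where q₀, q₅ and q₃ are the fractions negative for both probes, the 5′ probe and the 3′ probe. Divide by −ln(q₃) for the intact share of 3′-bearing molecules.

Either workflow can undercount, and labs disagree for unknown reasons, so validate on similarly long RNA of known integrity before changing production.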